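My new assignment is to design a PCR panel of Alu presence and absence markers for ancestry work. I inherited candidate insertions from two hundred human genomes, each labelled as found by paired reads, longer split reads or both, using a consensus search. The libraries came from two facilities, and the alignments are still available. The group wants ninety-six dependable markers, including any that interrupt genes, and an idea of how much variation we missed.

Every false site wastes an assay, so I need to clean the candidates before picking markers. My first instinct is to trim everything very close to a known Alu, but that leaves two problems.

The first is 7SL RNA. Alu evolved from it, and reads from its genes and pseudogenes can pass for Alu. RepeatMasker files them under srpRNA, where my Alu query would never look. I'll pull the 7SLRNA records, add 200 bp to both ends, and delete overlapping candidates under all three evidence labels. That should cost very little, and it protects the scarce gene-interrupting markers.

The second is reach. Normal pairs stretch from unique DNA into existing Alus, and those in the tails of the size distribution can suggest insertions hundreds of bases off. I'll measure fragment lengths for both facilities and flank every reference Alu by one fragment length, taking an upper percentile to be cautious. Only candidates resting entirely on pairs face this mask. Pair calls must also show at least two fragments from the left and two from the right.

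Should I apply it to everything for simplicity? No, Alus are so common that I'd lose many good markers. Long split reads with unique anchors don't depend on fragment size, so those calls bypass it. Should ours prove short, I'll test some Alu-adjacent calls and keep a slim mask if they fail. I'll leave other repeat families alone.

Neither distance is established as best. I'll graph candidate density by distance from Alus and from 7SL copies, per evidence type, and set each boundary where the curve flattens, tallying known real insertions sacrificed.

Then I'll run PCR on a random draw from each caller to estimate false discovery, plus the gene-interrupting sites as their own batch. The fraction of one caller's confirmed sites found by the other gives the latter's sensitivity. Together they recover 1 − (1 − s1)(1 − s2), though I'll flag that as generous if they used any of the same reads.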